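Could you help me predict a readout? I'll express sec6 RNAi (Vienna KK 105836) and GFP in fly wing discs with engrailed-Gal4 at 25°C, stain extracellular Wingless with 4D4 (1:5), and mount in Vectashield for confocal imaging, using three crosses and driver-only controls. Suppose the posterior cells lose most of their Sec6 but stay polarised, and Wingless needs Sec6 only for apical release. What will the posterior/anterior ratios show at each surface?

Extracellular staining applies 4D4 to live, chilled discs before fixation, so it detects surface Wingless and excludes the intracellular pool. Engrailed-Gal4 acts in the GFP-positive posterior compartment, leaving the anterior as a reference within each disc.

A long hairpin can silence unintended genes, but to change this prediction it would have to hit one that appreciably affects Wingless production or basolateral delivery. Nothing here suggests that, and the substantial Sec6 loss with preserved polarity is already sufficient to produce an apical defect.

Expect the **apical posterior/anterior ratio to fall clearly below 1**, with the signal dropping at the GFP boundary. It is unlikely to reach zero, because some Sec6 remains. The **basolateral ratio should stay near 1**, since release there does not need Sec6, although it could rise modestly if retained Wingless is rerouted. Driver-only discs should give roughly 1 at both surfaces. Measure apical and basolateral planes separately, using matched regions along the Wingless stripe, because a whole-stack projection would dilute the apical loss.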